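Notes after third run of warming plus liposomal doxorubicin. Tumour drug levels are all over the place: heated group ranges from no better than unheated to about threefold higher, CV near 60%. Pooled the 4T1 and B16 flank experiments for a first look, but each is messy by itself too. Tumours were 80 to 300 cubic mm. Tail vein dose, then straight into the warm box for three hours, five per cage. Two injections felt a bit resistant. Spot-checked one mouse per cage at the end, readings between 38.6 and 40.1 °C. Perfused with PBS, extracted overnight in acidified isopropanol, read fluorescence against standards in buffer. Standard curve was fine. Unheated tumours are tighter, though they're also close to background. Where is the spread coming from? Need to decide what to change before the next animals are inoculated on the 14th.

My best bet is uneven heating. A range of 38.6 to 40.1 °C could span little effect to a full response, and one final reading per cage probably understates it. The tight controls prove little so close to background.

In order, I'd change these:

- I'll track every mouse's temperature every 15 to 20 minutes, aim for 39.5 to 40 °C and time from reaching target. Fewer mice per cage and rotated positions should help. The hosts are presumably BALB/c for 4T1 and C57BL/6 for B16, and strains can need different box settings, so I'll find each separately, working up from a cooler start. That wouldn't explain the spread within each model, though.
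- Tumour size varies nearly fourfold, which changes perfusion and necrosis. I'll enrol at 100 to 200 cubic mm, randomise by size and analyse the models separately.
- The resistant injections may have missed the vein. I'll warm tails in both groups, exclude bad injections by a preset rule and take terminal plasma to confirm dosing.
- Buffer standards miss quenching and autofluorescence. I'll make them in untreated tumour extract for each model, especially as B16 melanin absorbs light.

Before the 14th, I'll plot drug per gram against tumour size and cage temperature within each model, flagging those two injections. Clustering by cage suggests heating, while a size trend suggests the tumours. Spiking leftover extracts will test for quenching.

If it's still unclear, I'll pilot 4T1 alone, inoculating about 30% extra to allow the narrower window, and move to HPLC if controls stay near background.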